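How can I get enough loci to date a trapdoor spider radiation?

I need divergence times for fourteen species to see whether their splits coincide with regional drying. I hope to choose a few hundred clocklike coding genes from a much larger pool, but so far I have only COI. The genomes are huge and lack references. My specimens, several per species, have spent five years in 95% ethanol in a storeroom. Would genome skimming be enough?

RNA often remains usable in spiders stored like yours, even after years at room temperature. Transcriptomes can supply your pool, with a few thousand common single-copy genes and BUSCO recovery nearing 90%. Skimming would mainly recover repeats and mitochondrial DNA, leaving few nuclear genes to choose among.

Try a handful first, oldest included, and save an intact voucher of each species. Dry each animal on filter paper and crush it whole over liquid nitrogen. The base extraction uses 900 µl TRIzol and 8 µl glycogen, which you should increase for bulky trapdoor spiders. Choose extracts by their overall Bioanalyzer traces, amplify cDNA with a low-input kit, and sequence paired-end libraries.

After assembly, contaminant removal and ortholog assignment, retain alignments of at least 200 amino acids with no more than 50% missing data. Rank those for clocklike behavior and run your calibrated dating analysis.

Those yields describe good extracts and may include fragmented genes, so check your pilot's completeness and keep spare animals.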